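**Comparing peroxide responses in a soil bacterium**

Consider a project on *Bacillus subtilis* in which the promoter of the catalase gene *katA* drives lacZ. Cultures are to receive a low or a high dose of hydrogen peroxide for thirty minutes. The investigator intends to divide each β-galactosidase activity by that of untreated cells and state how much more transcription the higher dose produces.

The enzyme must first earn that role. In *Mycobacterium smegmatis*, hydrogen peroxide lowers β-galactosidase activity in extracts within an hour, and cumene hydroperoxide leaves *ahpC*-lacZ activity trailing mRNA in cells. Should *Bacillus* behave similarly, which remains to be checked, the dose comparison could be distorted.

Incubate untreated reporter extract with each dose or solvent for thirty minutes, including peroxide-only blanks. If activity holds, measure background-subtracted activity per milligram of protein and lacZ mRNA from the same flasks, using at least three independent cultures. Quantitative RT-PCR needs a steady reference and controls without reverse transcriptase. With near-perfect efficiency, fold change is 2^(ΔCt control − ΔCt treated), ΔCt being the target threshold cycle minus the reference's. Keep the enzyme only where both fold changes agree tightly, and otherwise use mRNA.

A student might ask, "Can I count on the RNA, and what if my reference moves?" It reveals transcript increases that the enzyme misses, but it gives neither the cause nor the amount of protein. If the reference shifts with peroxide, replace it with one that stays steady and compare the doses using that.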